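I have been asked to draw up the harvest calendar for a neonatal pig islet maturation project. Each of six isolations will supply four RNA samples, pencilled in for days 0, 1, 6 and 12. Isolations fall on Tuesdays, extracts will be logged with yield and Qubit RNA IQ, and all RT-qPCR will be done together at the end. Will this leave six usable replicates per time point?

My count assumes that a sample logged as good really is good, and nothing tests that until collection is over. A shortcut measure that misses damage lets failures accumulate unseen. If they fall mainly in one group, extra replicates just reproduce the bias.

Half my calendar sits in the worst period. RNA from days 0 and 1 averages an integrity number (RIN) of roughly 2 to 3, probably because acinar cells and their RNase linger until about day 3. Yet IQ can rate such RNA acceptable even though it amplifies badly. I could finish with two usable time points, or mistake improving RNA for maturation.

I will therefore budget as though both early days are degraded, and count no replicate on IQ alone. The calendar becomes days 3, 6 and 12, making Friday the baseline, with the fourth sample taken on day 1 as a possible bonus. Each isolation gets a TapeStation run as soon as its harvests are complete, while replacements can still be arranged. I will aim for RIN of at least 7 and similar values across days, replace core samples below 5, and report RIN and exclusions for each time point.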